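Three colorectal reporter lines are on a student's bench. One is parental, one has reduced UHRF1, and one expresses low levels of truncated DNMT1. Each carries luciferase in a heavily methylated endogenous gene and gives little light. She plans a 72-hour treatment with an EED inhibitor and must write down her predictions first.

**Which line should respond most?** The DNMT1 hypomorph should, reaching roughly ten times its own vehicle signal or more. The others should respond much less.

**Why does heavy methylation fail to predict this?** Silencing also involves histone-modifying repressors. Scarce, truncated DNMT1 probably recruits them poorly, leaving genes methylated but primed. This explanation is unproven, and the pattern rests on one allele in one background, so she should measure all three lines.

**Would strong induction demonstrate demethylation?** It would not. She should bisulfite-sequence treated and vehicle samples, expecting unchanged promoter methylation.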